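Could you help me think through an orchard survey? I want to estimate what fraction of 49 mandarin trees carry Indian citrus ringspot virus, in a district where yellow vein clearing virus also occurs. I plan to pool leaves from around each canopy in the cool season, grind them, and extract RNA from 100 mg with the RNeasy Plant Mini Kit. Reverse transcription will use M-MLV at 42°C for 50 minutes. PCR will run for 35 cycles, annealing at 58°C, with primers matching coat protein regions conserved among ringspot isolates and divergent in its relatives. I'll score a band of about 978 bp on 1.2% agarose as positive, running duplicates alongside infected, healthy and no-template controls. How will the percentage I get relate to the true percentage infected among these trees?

I picture a ringspot virus genome sitting in a mandarin leaf. In the cool season it should be relatively abundant, although some branches may carry little. Could I simply miss it? Pooling around the canopy dilutes an infected leaf perhaps tenfold, which 35 cycles should comfortably overcome, provided I mix the powder before taking 100 mg. Only very recent or highly localized infections are likely to escape.

After picking, the RNA waits inside its protein coat in living cells, and a few cool hours change little. Its vulnerable moment comes at grinding, when it meets nucleases and phenolics. If the powder stays frozen until the guanidinium buffer arrives, the nucleases get little opportunity, and the column removes most inhibitors. Enough molecules should remain intact for M-MLV to copy a kilobase. A plant transcript amplified from negative extracts would expose an occasional failure.

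In the PCR, its cDNA may have yellow vein clearing virus for company. That relative has a coat protein gene of essentially the same length, so the gel could not distinguish them. However, it would need to accept both primers at 58°C, and I have placed them where the viruses diverge. Cross-amplification therefore seems unlikely, and sequencing a few bands would confirm identity.

I expect the measured percentage to be close to the true percentage among these 49 trees, with any error probably a slight underestimate. Each missed tree would cost about two percentage points, and I see no reason to expect a large systematic bias.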